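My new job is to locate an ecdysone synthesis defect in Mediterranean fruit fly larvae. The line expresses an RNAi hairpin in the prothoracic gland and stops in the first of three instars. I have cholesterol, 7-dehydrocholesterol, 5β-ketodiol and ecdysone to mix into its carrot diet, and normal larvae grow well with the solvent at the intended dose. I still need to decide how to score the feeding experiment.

Solvent toxicity is the obvious concern, but normal larvae tolerate this dose.

What matters more is how much progress I'll accept as recovery. A damaged system can often manage something visible while still failing at its real task. In ageing Drosophila that fly poorly, nerve branches on the flight muscles can keep lengthening as their synapses decay, so growth gives false reassurance.

My tempting sign of health would be a single molt. Drosophila larvae with many ecdysone enzymes reduced can mostly reach the second instar on extra cholesterol or 7-dehydrocholesterol, probably by feeding the activity that RNAi spares. I can only suspect the same of my species, but it would make me place the defect too early, at cholesterol supply.

So I won't locate anything by beating vehicle at the second instar. I'll time normal development on our diet, then record every larva's stage just before controls pupariate. Each precursor's third-instar fraction gets compared with ecdysone's, provided ecdysone itself works well. Small, stalled second instars on cholesterol, beside third instars on ecdysone, would confirm that one molt misleads here too. Normal development on cholesterol would suggest a supply problem, a sudden gain between compounds a limiting step, and progressive gains a generally weakened pathway.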